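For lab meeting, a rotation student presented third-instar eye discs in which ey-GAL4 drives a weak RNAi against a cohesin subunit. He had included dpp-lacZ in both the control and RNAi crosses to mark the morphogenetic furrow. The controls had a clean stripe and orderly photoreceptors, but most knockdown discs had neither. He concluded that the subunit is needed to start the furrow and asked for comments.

First, score knockdown discs that lack dpp-lacZ. A reporter that healthy discs tolerate can make a slow furrow fail altogether, although how often is unknown. Raise driver-only and knockdown larvae, each with and without the reporter, at one temperature, and compare Elav staining and furrow morphology. Posterior medial photoreceptors in reporter-free knockdowns mean that the furrow did start. Measure Dpp activity in that genotype with phospho-Mad. Keep the reporter only if the knockdown is equally severe either way and could still get worse.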